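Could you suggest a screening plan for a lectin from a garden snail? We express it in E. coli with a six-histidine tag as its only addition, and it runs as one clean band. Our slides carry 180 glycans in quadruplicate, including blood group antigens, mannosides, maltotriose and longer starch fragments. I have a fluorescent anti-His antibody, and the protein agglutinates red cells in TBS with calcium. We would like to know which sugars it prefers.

A spot lights up when any part of the applied protein, or its detection reagent, holds on to the printed glycan through washing. That matters for fusions to maltose-binding protein (MBP), whose tag binds starch fragments and needs free maltotriose in the binding buffer and washes. Your lectin carries only six histidines, which form no maltodextrin-binding site, so an ordinary screen is appropriate.

1. Block the slide and dilute the lectin in your calcium-containing TBS with 0.1% BSA, without competing sugar.
2. Apply several concentrations for about an hour, so that saturated spots do not hide differences between ligands.
3. Wash, add the anti-His antibody, wash again, spin dry and scan. Keep calcium present in the buffers.
4. Process another subarray with antibody alone.
5. Accept glycans that are positive in all four replicates and blank in that control.

If starch fragments meet these criteria, count them as candidate ligands like any other hit. Adding maltotriose would bring no benefit here and could hide a real preference for α-glucans.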